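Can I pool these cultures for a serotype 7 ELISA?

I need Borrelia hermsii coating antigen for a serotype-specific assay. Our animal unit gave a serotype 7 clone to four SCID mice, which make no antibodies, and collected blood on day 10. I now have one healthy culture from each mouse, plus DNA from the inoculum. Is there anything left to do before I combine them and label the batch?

Type each culture first, and expect most to be mixed by day 10. Serotype switching is spontaneous, so variants accumulate alongside the founder even without antibodies. Amplify the vmp expression locus, compare complete digests with the inoculum's, and inspect sequencing traces. Extra bands or overlapping peaks suggest a mixture, even when serotype 7 is the best match. Pool only cultures pure enough for your ELISA. Next time, harvest as early as yield permits. Day 3 is a reasonable start, but its limited support comes from immunocompetent mice, so check it by typing serial SCID samples.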